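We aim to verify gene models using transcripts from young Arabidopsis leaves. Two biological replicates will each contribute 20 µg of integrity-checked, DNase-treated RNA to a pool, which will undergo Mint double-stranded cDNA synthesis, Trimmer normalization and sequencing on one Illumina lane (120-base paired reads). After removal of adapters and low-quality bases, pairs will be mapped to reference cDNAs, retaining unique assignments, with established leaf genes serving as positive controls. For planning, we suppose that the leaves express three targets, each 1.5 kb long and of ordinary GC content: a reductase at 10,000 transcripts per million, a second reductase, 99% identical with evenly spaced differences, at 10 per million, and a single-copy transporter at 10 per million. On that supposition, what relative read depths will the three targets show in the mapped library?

Let's follow the three targets, starting at 1,000:1:1. DNase treatment, pooling and Mint synthesis should roughly preserve that ratio, since lengths and GC contents are similar. Trimmer then melts the cDNA, lets it reanneal and digests the duplexes with duplex-specific nuclease. Abundant sequences find partners quickly and are destroyed, while rare ones stay single-stranded and survive.

But what partners does our rare reductase find? Its abundant relative supplies a thousandfold excess of nearly perfect complements. One mismatch per 100 bases lowers the melting temperature by only about a degree, and leaves long perfect stretches for the nuclease to cut. Both reductases are therefore depleted by about the same factor, while the transporter is largely spared.

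Could unique mapping lose the reductases too? With differences every 100 bases, our 120-base reads should nearly always cover one, so that loss is small. However, occasional sequencing errors in the abundant copy could mimic the rare one, so we should require two diagnostic differences per pair.

We should expect the abundant reductase to fall to roughly the transporter's depth, or perhaps several to ten times above it, with the second reductase still about a thousandfold below its relative. As a rough guide, that is 1–10 : 0.001–0.01 : 1 in the order listed. The rare reductase may look unexpressed or too patchy to verify, even though our positive controls pass. To check its gene model, we should use paralog-specific RT-PCR on the original RNA or sequence a non-normalized library deeply.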